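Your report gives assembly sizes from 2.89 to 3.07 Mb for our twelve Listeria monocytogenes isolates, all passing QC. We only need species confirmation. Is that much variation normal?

Yes, that is normal. Listeria monocytogenes genomes are typically about 2.8 to 3.2 Mb, so all twelve sit comfortably within the expected range.

The 180 kb spread is most likely due to mobile DNA. Strains often carry from none to several prophages of roughly 40 kb each, and some also have a plasmid of tens of kilobases. Draft assemblies vary a little more because repeated regions, such as the ribosomal RNA operons, tend to collapse. Substantial contamination would usually show up as a much larger or badly fragmented assembly.

For species confirmation, use the report's taxonomic assignment, since relatives such as L. innocua have similarly sized genomes. If average nucleotide identity is listed, about 95% or higher against an L. monocytogenes reference supports the identification, although divergent lineages can fall just below that against a single reference. Provided all twelve are assigned to L. monocytogenes, you can record them as confirmed with no further work.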